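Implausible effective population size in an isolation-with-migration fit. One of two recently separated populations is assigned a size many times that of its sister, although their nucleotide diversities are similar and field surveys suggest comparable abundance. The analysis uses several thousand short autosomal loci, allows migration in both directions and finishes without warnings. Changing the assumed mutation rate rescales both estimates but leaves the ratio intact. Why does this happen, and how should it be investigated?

Most likely the large size is poorly constrained by the data. After a recent split, most diversity is inherited from the ancestor, and each daughter's size is estimated only from the few coalescences since separation. Large and enormous sizes then fit almost equally well, and size also trades off against migration and split time. The mutation rate scales both sizes equally, so it cannot alter their ratio.

The possibilities are best checked in this order:

- Weak identification or poor convergence shows as disagreement between runs or sensitivity to priors. Run three or four fits from dispersed starts, vary the size prior or bound, and plot size against migration and split time. Then fit a model with equal sizes. If it does about as well, the difference is unsupported.

- Data artefacts can add rare variants that mimic a large population while barely changing nucleotide diversity. Compare singleton counts, depth and heterozygosity by individual and batch, then refit without outliers and likely paralogs. This takes minutes and can be done while the reruns proceed.

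- Hidden structure or immigration from an unsampled population slows coalescence and inflates size. Look for it with PCA and, given suitable outgroups, D statistics, then split the sample or add the donor.

- Real growth produces an excess of rare variants spread across individuals that survives strict filtering. If that pattern appears, allow size change. Similar census counts today do not guarantee similar historical effective sizes.

If doubt remains, simulate equal-sized populations with the fitted split time and the same sampling, and analyse them identically. If similarly extreme ratios arise, report the size as unresolved or as a lower bound, and check that the other conclusions hold with sizes constrained. More individuals usually help more than more loci here, because they capture more recent coalescences.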